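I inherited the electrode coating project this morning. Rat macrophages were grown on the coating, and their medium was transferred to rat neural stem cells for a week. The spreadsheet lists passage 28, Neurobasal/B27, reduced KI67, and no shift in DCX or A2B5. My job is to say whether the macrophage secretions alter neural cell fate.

Numbers like these can arise when secretions only restrain division, or when the culture cannot display differentiation. Neurobasal/B27 can hide lineage responses while sparing the KI67 drop, and lengthy passaging can remove the glial one. I know this only for one human line with monocytes, so rat cells need checking.

I'll thaw a vial below passage 10 and test one supernatant batch in both KnockOut DMEM/F-12 with 2% B27 and Neurobasal/B27. Each gets cell-free controls and an established inducer. I'll write "no detectable fate change" only if both respond to the inducer and neither shifts its lineage markers with the supernatant.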